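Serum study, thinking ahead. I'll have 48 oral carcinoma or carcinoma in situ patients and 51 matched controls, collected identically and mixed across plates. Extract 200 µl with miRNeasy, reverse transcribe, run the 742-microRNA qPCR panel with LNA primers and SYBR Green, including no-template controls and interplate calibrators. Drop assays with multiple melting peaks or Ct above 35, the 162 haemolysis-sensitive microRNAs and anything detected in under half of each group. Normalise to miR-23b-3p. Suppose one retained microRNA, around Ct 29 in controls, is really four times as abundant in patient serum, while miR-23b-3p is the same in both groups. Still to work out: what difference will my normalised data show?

Let's follow one copy of our microRNA. It sits in the clotting tube, sheltered from RNases by Argonaute or a vesicle, while nearby blood cells may release their own microRNAs. That release could dilute the difference or shift our normaliser. But we have collected both groups identically, removed the haemolysis-sensitive assays and stipulated that miR-23b-3p is equal, so there is little room for a group bias here.

Next, the lysis reagent strips away its protection and inactivates the RNases at the same time. Our molecule then faces losses on the column and during reverse transcription. It may be recovered less efficiently than miR-23b-3p, but that sequence preference applies to patients and controls alike, and mixing the groups across plates spreads out any batch effects.

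Finally, its cDNA is amplified. Could our detection filters distort the comparison? At Ct 29, controls sit six cycles, or about 64-fold, above the detection cutoff in abundance, and patients are further from it still, so few values should be lost. Imperfect efficiency has only a small effect: at 90%, a true fourfold difference gives about 2.2 cycles, which we would report as roughly 4.5-fold if we assumed perfect doubling.

So we should see patients at about Ct 27 against 29 in controls, with miR-23b-3p unchanged. Taking ΔCt as target minus reference, the patient value will be about two cycles lower, giving a ΔΔCt near −2, a log2 fold change near +2 and approximately fourfold higher normalised abundance in patients.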